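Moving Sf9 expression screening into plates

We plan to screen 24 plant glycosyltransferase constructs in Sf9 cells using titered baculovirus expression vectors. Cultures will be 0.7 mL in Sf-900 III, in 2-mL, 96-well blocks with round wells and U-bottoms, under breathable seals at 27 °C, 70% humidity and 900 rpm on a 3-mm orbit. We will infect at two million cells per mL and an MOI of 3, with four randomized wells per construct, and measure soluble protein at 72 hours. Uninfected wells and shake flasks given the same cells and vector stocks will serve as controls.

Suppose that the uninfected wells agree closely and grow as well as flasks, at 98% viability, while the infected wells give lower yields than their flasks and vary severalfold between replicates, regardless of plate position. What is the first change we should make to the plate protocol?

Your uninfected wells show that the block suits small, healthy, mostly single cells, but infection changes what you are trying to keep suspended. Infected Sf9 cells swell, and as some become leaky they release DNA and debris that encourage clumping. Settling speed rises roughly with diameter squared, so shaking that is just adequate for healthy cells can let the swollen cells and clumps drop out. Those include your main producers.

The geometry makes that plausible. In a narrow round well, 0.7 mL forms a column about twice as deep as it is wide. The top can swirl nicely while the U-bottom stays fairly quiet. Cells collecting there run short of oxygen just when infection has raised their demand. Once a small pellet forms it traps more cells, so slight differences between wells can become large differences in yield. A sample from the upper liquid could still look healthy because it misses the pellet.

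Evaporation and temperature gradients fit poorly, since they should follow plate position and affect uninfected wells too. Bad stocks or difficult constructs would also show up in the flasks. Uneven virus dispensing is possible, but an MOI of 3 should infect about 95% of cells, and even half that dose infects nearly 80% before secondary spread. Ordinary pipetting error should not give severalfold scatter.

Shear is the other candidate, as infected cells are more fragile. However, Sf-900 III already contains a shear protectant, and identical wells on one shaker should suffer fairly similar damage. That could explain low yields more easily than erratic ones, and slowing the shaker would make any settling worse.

The remaining question is whether there is any good reason to stay at 900 rpm. Its only support is the growth of uninfected cells, which are the easiest ones to keep suspended. On a 3-mm orbit it supplies about 1.4 g of orbital acceleration, whereas 1,200 rpm supplies about 2.4 g and should carry the swirl deeper into the well. That addresses the suspected fault directly with the blocks you already have, and it should improve oxygen transfer too.

I would therefore increase the speed first, using roughly 1,200 rpm as a starting point and holding it throughout the infection. Leave the volume, density, MOI and harvest time as they are so that the result is interpretable.

Settling is probable but not yet shown, so judge the new speed on visibly swollen cells carrying one well-expressed construct. Count the upper liquid immediately after stopping the shaker and again after resuspending the well, since a higher second count means cells are still settling. If the counts agree and the replicate yields tighten, go ahead with all 24.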